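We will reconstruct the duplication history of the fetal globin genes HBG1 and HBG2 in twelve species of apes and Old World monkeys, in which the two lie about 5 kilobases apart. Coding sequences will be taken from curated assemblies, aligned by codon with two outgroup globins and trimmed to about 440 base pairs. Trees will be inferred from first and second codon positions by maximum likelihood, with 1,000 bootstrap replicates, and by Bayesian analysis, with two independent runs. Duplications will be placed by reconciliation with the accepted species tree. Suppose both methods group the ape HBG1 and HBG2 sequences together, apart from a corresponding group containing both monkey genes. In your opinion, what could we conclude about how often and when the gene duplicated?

This tree would not establish either the number or the timing of duplications. Reconciliation would infer separate duplications in apes and Old World monkeys after their split, but one older duplication followed by gene conversion predicts the same grouping.

For conversion to matter, it must have overwritten much of the aligned sequence within each lineage. That is realistic here. Similar tandem copies 5 kilobases apart are good substrates, and HBG1 and HBG2 are a classic case of such exchange. A tract of roughly 1.5 kilobases could cover all three exons. The tree would then reflect the latest homogenization, making the duplication look younger and repeated. Your roughly 290 retained sites offer little power to separate these histories, and agreement between methods cannot help because both use the same sequences.

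Compare the duplication boundaries and shared repeat insertions, build separate trees from flanking regions outside conversion tracts, and add New World monkeys. Shared breakpoints and flanks grouping by copy would support the accepted history of one duplication before apes and Old World monkeys diverged.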